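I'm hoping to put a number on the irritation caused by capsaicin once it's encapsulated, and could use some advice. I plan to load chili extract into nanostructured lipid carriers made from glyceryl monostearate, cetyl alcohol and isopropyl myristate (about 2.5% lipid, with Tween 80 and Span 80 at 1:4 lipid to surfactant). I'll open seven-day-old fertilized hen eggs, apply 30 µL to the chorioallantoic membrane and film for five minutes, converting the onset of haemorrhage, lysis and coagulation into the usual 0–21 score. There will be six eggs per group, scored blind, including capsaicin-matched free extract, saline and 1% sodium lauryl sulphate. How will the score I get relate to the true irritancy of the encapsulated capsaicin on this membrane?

If this gave a wrong number despite good controls, I would first suspect the carrier, since none of your groups isolates it. Your ratio implies about 10% surfactant, but Tween 80 and Span 80 are mild nonionics, partly tied up at particle surfaces, and the lipids are bland. They would have to damage vessels within five minutes to inflate the score, and I would expect little or none of that. A blank carrier is worth adding if you see a response.

The other possibility is that a cloudy dispersion hides the onset of bleeding. However, 30 µL spreads into a film only a few tenths of a millimetre deep, and at 2.5% lipid the vessels should remain visible, which your footage will confirm.

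I would expect the score to be a fair measure of acute vascular irritation on this membrane, probably low and no higher than that of the free extract. Any reduction from slow release is a real benefit of encapsulation over those five minutes. Report it as vascular irritation, because this membrane has no sensory innervation and avian TRPV1 responds poorly to capsaicin, so it won't predict burning on human skin.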